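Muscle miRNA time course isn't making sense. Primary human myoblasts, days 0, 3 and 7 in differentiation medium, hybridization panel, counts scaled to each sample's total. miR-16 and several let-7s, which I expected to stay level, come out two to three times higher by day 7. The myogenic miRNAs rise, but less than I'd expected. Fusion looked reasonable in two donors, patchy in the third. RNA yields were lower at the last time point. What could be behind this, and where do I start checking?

I'd first suspect myotube loss by day 7, compounded by scaling to totals. Detachment would lower yields and blunt the myogenic rise, leaving mostly unfused cells.

- Check images and plot each donor separately. If miR-1, miR-133 and miR-206 fall after day 3, harvest around day 5 on Matrigel. If only the patchy donor lags, check CD56 or desmin for fibroblast overgrowth.
- Inspect raw counts. If a few dominant miRNAs fall, everything else scales upward. Renormalize by median ratios across well-detected probes, and check input and controls if day 7 totals are low.
- Look for high myogenic miRNAs at day 0, which suggest premature differentiation. Collect that baseline subconfluent.

The increase could also be real, since let-7 often rises with cell cycle exit. Confirm by qPCR on equal RNA input with a spike-in, adding MYOG and MYH3. If any myogenic miRNA stays near background despite good fusion, assay it too, since a panel can occasionally miss an abundant miRNA, inflating every other share of the total.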